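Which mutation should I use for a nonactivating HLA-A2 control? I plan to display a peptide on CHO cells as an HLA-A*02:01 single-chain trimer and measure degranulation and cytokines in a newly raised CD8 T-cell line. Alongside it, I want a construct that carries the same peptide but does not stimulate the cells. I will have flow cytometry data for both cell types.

**Best answer:** Make V152E first, counting from the first residue of the mature heavy chain.

The customary choice, K66A, silences many HLA-A2-restricted receptors, but it still activates a T-cell line specific for hepatitis B E183. Used unchecked, it could be a second agonist in your experiment. V152E silences that line and an unrelated HIV Gag-specific receptor. Its effect is established only for those two, and its edge over K66A only for E183, so test it on yours.

Put the mutation in the trimer carrying the peptide your cells recognize, since an irrelevant peptide gives you no response to lose. Transiently express mutant and wild type separately, stain total surface HLA-A2, and match their levels. Otherwise, silence could just mean too little protein.

Coculture for three hours and measure CD107a, IFN-γ and TNF. Wild type should activate, while the mutant should look like untransfected CHO cells. If it still stimulates, screen other helix substitutions. If it is silent, confirm that in stable clones and adopt it.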